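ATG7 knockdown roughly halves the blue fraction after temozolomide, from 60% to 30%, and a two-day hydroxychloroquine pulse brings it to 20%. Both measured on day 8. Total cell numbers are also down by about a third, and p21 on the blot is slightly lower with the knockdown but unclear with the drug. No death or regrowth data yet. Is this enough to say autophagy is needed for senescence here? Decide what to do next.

No. Both treatments affect the autophagy and lysosome pathway and could weaken the stain without releasing arrest. Bafilomycin can suppress it for a week after washout, and hydroxychloroquine might too, though that is uncertain. The lower counts could also mean that damaged cells died, and a slight p21 drop can't distinguish these possibilities.

Next, repeat with and without temozolomide, using a nontargeting control, two ATG7 sequences and hydroxychloroquine. Follow counts and a death dye from the start. On day 8, score size, 24 hour EdU, p21 and lamin B1 per cell, keeping SA-β-gal out of the definition, then replate equal viable numbers for two weeks of drug-free colony growth. Confirm the knockdown blocks LC3 lipidation.

Large, arrested but pale cells mean you only changed the marker. More death suggests autophagy supports survival. More EdU and colonies would support a requirement for arrest, which I'd then confirm by ATG7 rescue.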